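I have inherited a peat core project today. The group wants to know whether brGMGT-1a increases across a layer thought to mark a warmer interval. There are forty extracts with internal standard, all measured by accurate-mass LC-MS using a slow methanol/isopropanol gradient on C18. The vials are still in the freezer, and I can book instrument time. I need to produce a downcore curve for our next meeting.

On gradients like this, brGMGT-1a is expected to trail brGDGT-1a narrowly, although bridged isoprenoid tetraethers lead their unbridged partners. If I followed the isoprenoid order, my curve could consist of noise or another lipid.

I will therefore fix the position of m/z 1022.010 and look along its tail for m/z 1019.994, anticipating two tops about 0.4 and 0.7 minutes on. Then I will scan everything else. Windows of around 3 ppm should help keep the bridged lipid's isotope signal out of the brGDGT-1a trace.

I could easily plot brGDGT-1b by accident, as its formula is identical. Each candidate needs MS/MS showing that whole-chain loss is suppressed.

Those timings come from marine material on one method, and peat may split differently. I should run a characterised extract in both separation modes to compare distributions and establish my spacing.

After that, I can combine both confirmed peaks and their H⁺, NH₄⁺ and Na⁺ adducts, scaling by internal standard and dry mass. Lacking response factors, I will present only relative change with depth.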